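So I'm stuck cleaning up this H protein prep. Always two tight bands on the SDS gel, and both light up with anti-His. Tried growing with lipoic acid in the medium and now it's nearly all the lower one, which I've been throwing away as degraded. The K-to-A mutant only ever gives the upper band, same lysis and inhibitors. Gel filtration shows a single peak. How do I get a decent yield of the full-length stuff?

Keep the lower band, because it's almost certainly full-length, lipoylated H protein. Small acidic proteins bind SDS poorly, so modification can make them run faster despite the added mass. That explains why lipoic acid increases it and why the K-to-A mutant, which can't be lipoylated, gives only the upper, apo band.

- For holo protein, keep supplementing with about 100 µM lipoic acid and pool the whole peak. Finish any remaining conversion with LplA, lipoate and Mg-ATP.
- For apo protein, express without lipoate in a lipB-deficient strain, using minimal medium with acetate and succinate. Alternatively, separate the forms on a shallow anion exchange gradient, as gel filtration won't resolve them.

Confirm by intact mass, expecting an extra 188 Da, or an anti-lipoic acid blot. Any lower-band fractions still in the freezer are probably usable. Check those grown without lipoic acid for an extra 126 Da, since octanoylated H protein can also run below apo.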